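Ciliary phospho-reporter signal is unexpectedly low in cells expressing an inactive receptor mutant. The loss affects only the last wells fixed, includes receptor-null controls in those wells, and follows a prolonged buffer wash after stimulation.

The prolonged wash is the likely cause. Once the stimulus is removed, phosphatases can strip the reporter within minutes, and the drop in receptor-null controls means you cannot attribute it to the mutant. Exclude all the affected wells rather than rescaling them.

The possibilities, in order, are:

1. The reporter was dephosphorylated before fixation, giving low phospho signal with normal total reporter. Skip the wash, aspirate the stimulation medium and immediately add 4% paraformaldehyde for 10 to 15 minutes. If a rinse is essential, keep it to seconds and include the stimulus.
2. The wash damaged cells or cilia, particularly if wells dried or the buffer lacked calcium and magnesium. Check your existing images for fewer cilia or weaker total reporter, and handle fewer wells at once.

To confirm, stimulate null cells and fix after 0, 2, 5 and 15 minutes in buffer, adding your actual delay if it was longer. A progressive loss of phospho signal from intact cilia would settle it. If late wells stay dim without a wash, check for edge effects or uneven antibody coverage.

For the repeat, stagger stimulation to match your fixation pace and spread genotypes across the fixing order, with null controls first and last. Adding an equal volume of 8% paraformaldehyde directly to the medium with a multichannel makes the timing easier.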